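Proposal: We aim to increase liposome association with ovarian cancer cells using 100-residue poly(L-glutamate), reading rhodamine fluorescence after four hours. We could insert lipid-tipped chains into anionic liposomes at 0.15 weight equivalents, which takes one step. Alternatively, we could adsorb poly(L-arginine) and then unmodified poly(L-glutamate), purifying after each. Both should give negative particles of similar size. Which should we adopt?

Review: The routes hold the same polymer in different postures. Hydrated chains crowded together and tethered by one end probably form a brush, which keeps cells from a surface they would otherwise bind. Adsorbed chains lie flatter and are thought to offer many side chains at once. Your one-step route could therefore cost you the binding that bare liposomes already have, and persuade you that the polymer is useless.

Take the layered route. In one ovarian cancer line, dense end-grafting of poly(L-glutamate) lowers association about tenfold relative to bare liposomes, despite similar charge, while adsorption over poly(L-arginine) raises it about tenfold. This is no rule against grafts, since lipid-anchored hyaluronan can increase uptake in liver cancer cells rich in its receptor, CD44. Please add a pilot comparing layered and bare particles in your cells at 1 µg/mL, subtracting autofluorescence and correcting for brightness.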